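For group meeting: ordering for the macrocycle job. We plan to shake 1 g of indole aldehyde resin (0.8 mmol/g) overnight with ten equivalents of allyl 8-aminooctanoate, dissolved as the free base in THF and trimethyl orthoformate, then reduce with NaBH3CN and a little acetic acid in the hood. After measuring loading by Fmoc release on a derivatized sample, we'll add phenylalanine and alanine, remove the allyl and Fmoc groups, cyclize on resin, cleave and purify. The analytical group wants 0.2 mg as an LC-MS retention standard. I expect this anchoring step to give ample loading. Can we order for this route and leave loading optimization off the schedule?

What counts as ample depends on how little you need. One gram of resin offers 0.8 mmol, and the cycle made from aminooctanoic acid, phenylalanine and alanine weighs about 360 g/mol. The theoretical yield is therefore near 290 mg, so 0.2 mg requires only about 0.07% overall.

The anchoring could fall short of nominal, since an indole aldehyde is electron rich and relatively sluggish. Still, ten equivalents of an unhindered primary amine overnight, with orthoformate removing water, should favor the imine, and acidified cyanoborohydride is a suitable reductant. Could the free amino ester consume itself first? Closing its lactam would mean forming a nine-membered ring, which is very unfavorable, and intermolecular attack on an allyl ester should be slow at room temperature. The excess easily covers such losses.

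Further along, coupling onto the resin-bound secondary amine may be incomplete, but your Fmoc measurement reports sites that can actually be acylated. The long spacer keeps the ester out of reach of the usual diketopiperazine reaction. Cyclization gives a fifteen-membered ring with a flexible chain, which is reasonable, although reaction between neighboring chains could produce a fair amount of dimer. Lower loading would, if anything, help there.

Suppose things go badly, with 10% loading, 50% through couplings and deprotections, 10% cyclization and 30% recovery from cleavage and purification. That still leaves about 0.4 mg, twice the request, and I would not expect all four to be so poor together.

You can order for this route and leave loading optimization off the schedule. I am confident that even mediocre anchoring would supply the retention standard.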